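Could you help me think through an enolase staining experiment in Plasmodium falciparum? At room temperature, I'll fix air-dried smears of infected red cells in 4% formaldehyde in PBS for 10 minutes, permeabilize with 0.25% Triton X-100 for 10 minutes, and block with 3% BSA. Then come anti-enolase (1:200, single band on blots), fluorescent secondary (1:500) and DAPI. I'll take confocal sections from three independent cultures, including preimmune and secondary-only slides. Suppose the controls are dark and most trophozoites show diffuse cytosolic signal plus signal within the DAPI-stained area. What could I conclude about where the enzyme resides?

A single band on blots, together with dark preimmune and secondary-only slides, makes it reasonable to treat the staining as enolase. Diffuse cytosolic signal is expected of a glycolytic enzyme, so the question is whether the signal within the DAPI area represents a nuclear pool.

One possibility is that soluble enolase enters the nucleus during preparation. Drying damages membranes, and ten minutes of formaldehyde does not immobilize every molecule. However, a thin smear dries quickly, rehydration takes place in fixative, and detergent comes only after crosslinking. Any protein still free is much more likely to wash into the surrounding liquid than to collect in the nucleus. To explain clear nuclear staining in most cells, a substantial share would have to enter and be retained there consistently. Redistribution could add a faint signal or alter the proportions, but is an unlikely explanation for the whole pattern.

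The other concern is optical. A trophozoite nucleus is roughly 1–2 µm across, while a confocal section is roughly 0.6–0.8 µm thick, so cytosol above and below can contribute, particularly in flattened cells. Lateral resolution is nevertheless ample, and a nucleus that excluded enolase should appear as a dip in intensity in its central section. Blur could account for weak signal at the edges or within such a dip, but much less readily for a nuclear interior about as bright as the adjacent cytosol.

The reasonable conclusion is that trophozoite enolase is cytosolic and, very probably, also present in the nucleus, provided the signal persists through central nuclear sections. Line profiles across those sections would document this. The images do not establish active import, a nuclear function or the exact fraction in each compartment. Cells fixed in suspension and stained alongside a known cytosol-only marker would strengthen the case if the nuclear pool becomes a central claim.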